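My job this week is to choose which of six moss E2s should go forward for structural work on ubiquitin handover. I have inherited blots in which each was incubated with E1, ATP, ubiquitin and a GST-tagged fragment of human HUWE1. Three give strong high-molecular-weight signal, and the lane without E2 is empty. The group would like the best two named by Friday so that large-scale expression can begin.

I should shortlist an E2 only after showing that it forms a thioester and that its smear needs its catalytic cysteine. Truncated HUWE1 can make chains alongside an unchargeable E2 despite an empty no-E2 lane. How often is unknown, but we could spend months studying a handover that never happens. I will charge each candidate without ligase, looking for a reduction-sensitive shift of about 8.5 kDa, then repeat the ligase reaction beside equal amounts of its folded cysteine-to-alanine mutant. If the mutant also smears, that candidate stays unresolved.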